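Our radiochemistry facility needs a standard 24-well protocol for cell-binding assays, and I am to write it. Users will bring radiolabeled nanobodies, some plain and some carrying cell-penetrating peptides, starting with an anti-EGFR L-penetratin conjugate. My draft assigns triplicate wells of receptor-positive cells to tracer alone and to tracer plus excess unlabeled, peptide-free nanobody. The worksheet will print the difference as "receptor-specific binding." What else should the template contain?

For each peptide conjugate, require matched triplicates of verified receptor-free cells, preferably knockouts, with and without blocker. In monolayers at 37 °C, plain nanobody partly blocks the anti-EGFR L-penetratin tracer even on nominally negative HEK293 cells, so your worksheet could overstate receptor binding. Other conjugates may differ, but give none an exemption.

When receptor-free cells drop beyond replicate scatter, have users first try positive-cell drop minus negative-cell drop. Print that alongside the uncorrected figure as an unvalidated estimate assuming equal displaceable background. Make "blockable binding" the worksheet's default heading.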